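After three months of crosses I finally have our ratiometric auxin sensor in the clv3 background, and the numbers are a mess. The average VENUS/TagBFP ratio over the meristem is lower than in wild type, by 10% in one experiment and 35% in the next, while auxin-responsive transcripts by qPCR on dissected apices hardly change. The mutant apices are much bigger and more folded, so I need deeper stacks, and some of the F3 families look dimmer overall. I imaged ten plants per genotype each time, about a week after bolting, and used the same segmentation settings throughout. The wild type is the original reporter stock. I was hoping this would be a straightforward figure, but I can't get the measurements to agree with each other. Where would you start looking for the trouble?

I'd start with the dim F3 families and the control. Your reporter may be segregating or partly silenced, and the original stock doesn't share that crossing history. Even a ratiometric sensor drifts when it is dim, because background matters more and fixed thresholds select different nuclei.

Plot each plant's ratio against its TagBFP intensity, colored by family and session, after subtracting background from each channel. If dim families account for the drop, use bright, uniformly expressing, homozygous ones and compare them with wild-type siblings from the cross.

Next comes sampling, since a folded clv3 apex contributes different proportions of center, periphery and inner tissue. If your sensor is a pRPS5a-driven 2A construct, the ratio can dip at the center even without a degron, so the enlarged stem-cell domain in clv3 might lower the average with no change in auxin. Reanalyze only L1 nuclei on unobstructed surfaces, comparing matching zones and checking the masks by eye. Depth alone usually costs more blue than yellow signal and raises the ratio, so it could be masking a drop by varying amounts.

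For the repeat, alternate genotypes within one session at fixed settings, keep the time from dissection to imaging constant, and treat plants as replicates. If the difference survives, test a nondegradable version of the sensor in both clv3 and wild type, zone by zone, before attributing it to auxin.

Don't worry much about the qPCR. Dissected apices include young flowers that can swamp a meristem change, and both imaging experiments agree in direction, so there may still be a real effect.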